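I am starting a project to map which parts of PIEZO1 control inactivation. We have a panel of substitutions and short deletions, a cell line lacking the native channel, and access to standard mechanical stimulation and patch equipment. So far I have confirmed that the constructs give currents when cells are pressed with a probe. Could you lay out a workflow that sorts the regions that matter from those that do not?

Most people would poke every mutant, fit the decay and send only the slow ones for pressure clamp. That can discard important regions. A motionless probe maintains displacement while the cell relaxes and force drops. The resulting deactivation probably explains why a strongly impaired mutant can retain a wild-type time constant. Extra cells will not correct this.

1. Make cell-attached pressure clamp the primary assay for every construct, especially any that look unremarkable when poked. Include matched wild type, zero the resting potential with high potassium, and hold at −60 mV.
2. Deliver 500 ms suction steps in 5 mmHg increments up to about −80 mmHg. Put one second at +5 mmHg before each, and remember that recovery can take ten seconds.
3. Fit normalised peaks to I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude, P50 is the midpoint and k is the slope factor. This reveals sensitivity shifts.
4. Choose three near-saturating pressures, usually −50 to −60 mmHg. Average peak divided by end-of-step current and test it statistically against wild type. Rough guides are 5 for normal channels and 2 for impaired ones.
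5. Account for patch adaptation by measuring availability. Give −60 mmHg, allow recovery, and repeat immediately after 500 ms at −20 mmHg. Divide the second peak by the first. Inactivated channels resist reopening, so expect wild type to lose about half and impaired mutants much less.
6. Run trains of six 250 ms pulses at −60 mmHg, with gaps from 50 to 1000 ms across trains. Peaks that stay level indicate little inactivation or very fast recovery.

Score a mutant as normal only if decay and availability both match wild type. State the stimulus, because indentation and stretch may engage different pathways. Reports are mixed and deactivation's role is inferred, so test an established impaired mutant both ways on your equipment.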